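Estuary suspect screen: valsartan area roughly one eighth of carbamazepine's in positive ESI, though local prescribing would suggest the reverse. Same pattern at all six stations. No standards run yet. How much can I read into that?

Very little about relative concentrations. Electrospray response can differ more than tenfold between compounds, and carbamazepine ionises very well, while valsartan loses signal to sodium adducts and in-source fragments. That bias would repeat at all six stations.

Extraction could also contribute, since valsartan is anionic at neutral pH and often recovers better from acidified water. A real difference is plausible too, because carbamazepine survives sewage treatment much better.

Run both standards to confirm retention times and fragments, then spike a sample before and after extraction to separate recovery from suppression. Quantify with labelled analogues or standard addition, as matrix effects change with salinity. Meanwhile, search your data for valsartan's sodium adduct at m/z 458.216 and its persistent transformation product, valsartan acid, and report both drugs as tentative detections.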